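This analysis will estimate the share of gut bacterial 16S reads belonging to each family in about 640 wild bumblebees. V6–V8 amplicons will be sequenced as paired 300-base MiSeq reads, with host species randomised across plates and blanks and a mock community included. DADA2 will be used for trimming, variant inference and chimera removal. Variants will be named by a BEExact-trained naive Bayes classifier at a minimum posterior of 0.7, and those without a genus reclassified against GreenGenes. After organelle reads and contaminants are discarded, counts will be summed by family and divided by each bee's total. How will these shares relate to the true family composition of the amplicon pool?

Two databases supply the names, and they can place the same sequence in different families. To distort the shares, such disagreements would have to involve variants carrying a substantial fraction of the reads. That is unlikely here, because bumblebee guts are usually dominated by a few well-characterised groups, including Snodgrassella, Gilliamella, lactobacilli and bifidobacteria, which BEExact is built to cover. These should receive a genus at the first pass. GreenGenes will see only the remainder, typically a small fraction of reads, and only some of those will have a disputed family. Each variant also gets one final assignment, applied to every bee, so nothing is counted twice.

The shares will therefore be read as close estimates of the family composition of the bacterial amplicon pool, after removal of organelles and contaminants. The paired reads overlap enough to reconstruct V6–V8, summing by family absorbs most species-level errors, and the mock community will check the assignments. Dominant families should be estimated well, with greater proportional uncertainty for those represented by few reads.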